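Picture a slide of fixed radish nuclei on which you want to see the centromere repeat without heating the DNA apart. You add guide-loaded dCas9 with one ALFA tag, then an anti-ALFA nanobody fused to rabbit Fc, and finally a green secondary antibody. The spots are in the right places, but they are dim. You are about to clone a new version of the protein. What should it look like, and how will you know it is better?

Many of you would add just a few tags, for fear of harming dCas9. That caution is expensive. Three tags in a row are about as bright as one, possibly because bulky antibodies get in each other's way. From three up to twelve, however, each doubling roughly doubles the signal. So put six at each end. You can expect about twice the brightness of three at each end, and about five times what you began with.

Why not keep going? At twelve per end, labelling weakens and background increases. Could clever spacing replace copies? Short linkers make no measurable difference, and sharing tags between the ends helps only a little. The total is what counts most.

Build six tags, dCas9, six tags and a histidine tag, in that order, with five-residue glycine-serine linkers between ALFA copies. Load the protein with a guide containing Atto550 tracrRNA. Bind it to the nuclei, wash, post-fix and block.

Next comes the nanobody-Fc fusion, called a minibody. You need this two-layer detection, since a directly labelled nanobody may not reward extra tags. Apply minibody at 1:500 in 1% BSA/PBS for an hour at 37°C in a humid chamber. Wash in PBS three times for five minutes. Add Alexa 488 anti-rabbit at 1:100 for another hour at 37°C, wash, dehydrate, air-dry and mount with DAPI. Titrate both antibodies against a no-guide control.

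Now compare old and new proteins at the same concentration. Confirm that green and red foci overlap. In 25 to 50 nuclei per protein, calculate (green foci − green background) / (red foci − red background), measuring background within the nucleus, outside the foci. Red accounts for how much complex bound, which means the ratio can disguise weak binding, so examine raw brightness and background as well.

That check matters because the evidence covers only one abundant plant repeat. Single-copy targets, live cells, longer linkers and totals between twelve and twenty-four remain open questions.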